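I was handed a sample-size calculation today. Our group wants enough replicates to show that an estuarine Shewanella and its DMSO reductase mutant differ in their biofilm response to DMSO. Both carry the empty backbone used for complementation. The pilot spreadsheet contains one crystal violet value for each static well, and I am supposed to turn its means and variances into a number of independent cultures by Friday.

I need an effect size first, and I doubt these totals give the right one. DMSO respiration may build film mainly on the well floor, while the backbone may fatten the ring at the waterline. With a fraction f of untreated stain on the floor, a k-fold change confined there appears as 1 + f(k − 1). A floor that starts at a tenth and doubles gives me only 1.1. I could budget a huge experiment to chase a large effect measured badly.

The old wells have been dissolved, so I will request another plate. It needs both strains with and without backbone, each with and without DMSO. Nobody knows how general the vector effect is, and the plasmid-free pair will tell me whether we have it.

Before extraction, I will take side and underside photographs and score ring and floor individually. If the rings are heavy, I will calculate replicates from blank-corrected floor intensity, using the between-strain difference in DMSO response and its variation across independent cultures. If they are slight, totals will do.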